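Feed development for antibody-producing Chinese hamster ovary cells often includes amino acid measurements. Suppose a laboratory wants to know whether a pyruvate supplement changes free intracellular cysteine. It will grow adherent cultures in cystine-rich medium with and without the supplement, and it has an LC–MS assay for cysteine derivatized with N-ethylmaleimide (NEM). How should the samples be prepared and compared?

A hasty report would take unchanged Cys–NEM to mean unchanged free cysteine. NEM also draws cysteine from adducts that reverse during handling, so it measures chemically available cysteine. In bile duct cancer cells with high cystine uptake, pyruvate binds cysteine as 2MTDC, which NEM extraction depletes. Whether this matters in hamster cells needs checking. Pyruvate would ordinarily be matched, but here it is the treatment.

1. Prepare parallel wells for each feed, and save the spent medium.

2. Extract one set in 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7, for Cys–NEM.

3. Extract the other in 500 µL of plain 80% methanol per well for 2MTDC and triose phosphates. This retains more adduct but cannot quantify cysteine.

4. Make relative standards for cysteine's irreversible conjugates. React 2.5 mM 3,3-D2-cysteine separately with 1 mM dihydroxyacetone phosphate for 1DC, or glyceraldehyde-3-phosphate for 3GC. Dilute each in ten volumes of NEM solvent, then dilute the 3GC solution 1:10 in the 1DC solution.

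5. Reconstitute dried samples in this mix at 40 µL per µL of cell volume, keeping unspiked plain extract for 2MTDC and triose phosphates. Measure the conjugates in either extract, and confirm peaks by retention time and MS/MS.

6. Size the bound pool, which is the deciding step. Run a known amount of cysteine, pre-reacted with excess pyruvate, through both solvents. Use it to convert the difference in cellular 2MTDC between extracts into cysteine equivalents, and divide by Cys–NEM.

7. Check triose phosphates and spent medium before interpreting the conjugates. A fall could reflect less cysteine, less triose phosphate or more export, and the conjugates give no cysteine concentration.

If the bound share is small, keep the routine assay for available cysteine. If it is substantial and differs between feeds, report 2MTDC separately, citing the conjugates as support only when triose phosphates and export are steady.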